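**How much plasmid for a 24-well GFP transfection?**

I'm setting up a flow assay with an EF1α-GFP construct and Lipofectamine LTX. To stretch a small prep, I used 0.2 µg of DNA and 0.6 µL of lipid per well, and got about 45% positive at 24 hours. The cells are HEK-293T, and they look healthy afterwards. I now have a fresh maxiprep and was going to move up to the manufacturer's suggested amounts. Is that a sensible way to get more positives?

**Best answer**

Yes, go up to the recommended amounts.

More plasmid can backfire in lines such as PC-3, which take in plenty of DNA and mount an interferon response to it. In those cells, a large cut in DNA with the lipid unchanged can increase the positive fraction, probably by easing antiviral defences. But you have HEK-293T, which barely express cGAS, STING or IFI16. There is little reason to expect that benefit, and your small amounts of DNA and lipid make limited delivery the simpler explanation.

Here is how I would proceed.

1. Seed healthy, mycoplasma-free cells the day before, aiming for roughly 70 to 80% confluence at transfection.
2. Check the concentration and purity of the new prep. Its A260/A280 should be around 1.8 to 1.9.
3. Dilute 0.5 µg of plasmid per well in serum-free medium such as Opti-MEM. If you use PLUS reagent, add it as the product sheet directs.
4. Try 1, 1.5, 2 and 2.5 µL of LTX with that DNA amount, in triplicate. Let the complexes form for the time given in your instructions, then add them gently, because these cells detach easily.
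5. Include your old recipe made with the new prep, so that you can separate the effect of the amounts from that of DNA quality. Keep untransfected wells for setting the GFP gate and lipid-only wells for judging toxicity.
6. Harvest matched plates at 24 and 48 hours. Gate on live single cells, and record their number, the percentage that are green and their median fluorescence.
7. Keep the condition that gives the most positives with good survival, and repeat it on another day before building the assay around it.

A well-behaved 293T culture should come out mostly green. If yours does not, look at the age and storage of the lipid, and thaw an earlier passage.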